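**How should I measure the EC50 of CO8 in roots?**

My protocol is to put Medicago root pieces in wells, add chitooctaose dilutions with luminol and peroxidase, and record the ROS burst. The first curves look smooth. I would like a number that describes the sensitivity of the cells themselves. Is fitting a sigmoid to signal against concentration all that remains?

**Best answer:** Protect the CO8 first. Medicago chitinases can destroy around half within 10 minutes, so your curve mixes perception with breakdown. Washing is not enough, since roots keep releasing enzymes.

Give overnight-rested pieces 30 minutes in 1 mM acetazolamide, which inhibits chitinases. Then add your CO8 detection mix **with 1 mM acetazolamide still present**, and record the whole burst straight away. Slowing breakdown strengthens ROS output, and also makes calcium oscillations start sooner and at lower doses.

Run about 0.1 nM to 10 µM CO8 with and without inhibitor, matching pH and DMSO (aim for 0.1%). Subtract the corresponding no-CO8 blanks, fit Hill curves with independent maxima, and give both EC50s. The inhibited one should better answer your question, but is still apparent because some cleavage continues. How far a ROS EC50 moves is unsettled, so your paired curves must tell you.

Confirm protection by MALDI-TOF of the bath over time. Since the drug also blocks carbonic anhydrases, check whether it alters flg22 responses or tissue-free peroxide luminescence.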